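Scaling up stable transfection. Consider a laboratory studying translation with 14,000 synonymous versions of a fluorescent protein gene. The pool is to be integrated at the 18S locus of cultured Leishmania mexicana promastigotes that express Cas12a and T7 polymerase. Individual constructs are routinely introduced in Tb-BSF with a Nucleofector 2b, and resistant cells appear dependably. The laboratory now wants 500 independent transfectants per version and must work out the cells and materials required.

Most people would first multiply their routine transfections, trusting Cas12a to supply the efficiency. Cutting does improve integration about 25-fold, but a routine cuvette still yields only thousands of transfectants. A separate gain of roughly 20-fold comes from the Lonza Basic Parasite Nucleofector kit, on the same instrument and program. With both gains and 10⁸ cells, expect about a million transfectants per cuvette.

The number of cuvettes is variants × coverage ÷ (cells per cuvette × efficiency). At 1% efficiency, this library requires seven.

Wash each batch of cells in Tb-BSF and take it up in 100 µL of kit reagent. Combine it with 10 µg of linearized donor and 10 µg of validated crRNA template, heat-sterilized together in 20 µL of water. Deliver one X-001 pulse in the supplied cuvette. After six hours in 20–50 mL of medium, select for both donor and Cas12a construct. Every passage must retain more than seven million viable transfectants.

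Because the kit's advantage is not widely replicated, begin with one cuvette and plate limiting dilutions before growth. Efficiency equals −ln(fraction of empty wells) divided by input cells per well.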